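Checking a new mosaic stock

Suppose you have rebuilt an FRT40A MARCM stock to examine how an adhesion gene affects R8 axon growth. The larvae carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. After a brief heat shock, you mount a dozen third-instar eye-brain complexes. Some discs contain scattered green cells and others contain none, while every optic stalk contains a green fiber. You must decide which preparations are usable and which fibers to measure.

Expect one fluorescent bundle even without clones. It is Bolwig's nerve, the larval optic nerve, which is labeled despite Tub-Gal80. Treating everything green as clonal would turn it into a false R8 axon, while blaming failed repression would waste good preparations. Follow it across the disc and through the stalk to the larval optic neuropil, and omit it. Measure only fibers arising from green cell bodies in the disc. This labeling is not extensively documented, so verify it in larvae of the same genotype raised without heat shock.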